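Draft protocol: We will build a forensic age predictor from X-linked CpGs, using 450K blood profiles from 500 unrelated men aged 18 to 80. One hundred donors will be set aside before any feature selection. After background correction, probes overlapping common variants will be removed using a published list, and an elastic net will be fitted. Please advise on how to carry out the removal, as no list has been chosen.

Comments: Overfitting is the obvious concern, but your untouched test set should expose it. Less obvious is that a resource made for the whole array will be asked to clean just one small corner. Its total size tells you little about that corner, since a list can be enormous and still skip a section entirely, while the software runs without complaint.

All your candidate predictors lie on the X. If the list skips it, the model will be offered probes whose signal partly reflects genotype. Any it selects could bias age estimates in populations with different allele frequencies, which a test set from the same donor pool may not reveal.

Polymorphic-probe lists do cover the sex chromosomes unevenly, probably in part because they draw on different reference versions. The Chen 2013 list flags nothing on X or Y, even though the accompanying cross-reactive list includes both. An array-wide exclusion rate therefore cannot guide your choice. Add these steps:

1. Match each candidate list to the manifest and tally unique probes per chromosome. Reject any with no X entries.
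2. Select a recent annotation, preferably one considering the final five bases and extension site.
3. Filter at a minor allele frequency above 1%, expecting roughly 150–180 X removals.
4. Record the reference version, threshold and actual losses before fitting the model.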